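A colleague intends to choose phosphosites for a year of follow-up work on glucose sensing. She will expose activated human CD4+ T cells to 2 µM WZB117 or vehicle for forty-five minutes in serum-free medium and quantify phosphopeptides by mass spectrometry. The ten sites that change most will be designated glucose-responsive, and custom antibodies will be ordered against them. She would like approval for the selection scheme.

The shortlist could end up containing sites that respond to reduced respiration. With this cell type and brief serum-free treatment, WZB117 diminishes oxygen consumption at as little as 1 µM, while glycolytic inhibition becomes total only at 100 µM. No ranking statistic can separate those causes. Experience differs from lab to lab, so she should check her cultures before preparing lysates.

She should collect starting oxygen consumption and acidification rates in glucose-free, serum-free, bicarbonate-free medium with 1 mM glutamine. Parallel wells then need 24 minutes of recording with vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug. Adding glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L, reveals the glycolytic response.

An acceptable concentration eliminates most of that response without harming viability. Crucially, oxygen consumption must track concurrent vehicle wells before glucose and be no lower afterwards, including at her planned exposure time. She may find none, in which case glucose withdrawal and add-back is the first alternative to try. Hold the antibody order until the sites come from an acceptable dose or have independent support.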